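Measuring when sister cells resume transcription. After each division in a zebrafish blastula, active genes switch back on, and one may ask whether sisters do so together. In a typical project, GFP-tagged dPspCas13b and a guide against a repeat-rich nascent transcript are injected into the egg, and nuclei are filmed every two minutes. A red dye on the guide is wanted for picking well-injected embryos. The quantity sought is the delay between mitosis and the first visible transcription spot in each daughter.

An onset time is really the moment a spot rises above background. Poor labeling therefore makes transcription look late or absent, and the most important decision is made when the guide is ordered.

Attach the dye to the spacer's free terminus and leave the direct repeat as natural RNA. For PspCas13b, this means an HPLC-purified 5′-Cy3-spacer-repeat-3′-OH guide, which generally gives clearer spots than an unmodified one. Choosing the 3′ end for convenience puts Cy3 on the structure the protein recognizes and can remove the signal entirely. Such embryos would pass the red screen and then be scored as silent. With RfxCas13d, the free spacer end is 3′ instead.

Because few designs have been examined, validate yours before timing anything. Inject about 1 nL of 5.6 µM protein premixed with 8.4 µM guide, compare against unmodified and non-targeting guides, and check spots by single-molecule FISH.

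Then measure in the GFP channel, excluding nucleoli, with one fixed detection threshold. For each daughter, subtract the anaphase time from the first detection time, and compare these delays between sisters.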